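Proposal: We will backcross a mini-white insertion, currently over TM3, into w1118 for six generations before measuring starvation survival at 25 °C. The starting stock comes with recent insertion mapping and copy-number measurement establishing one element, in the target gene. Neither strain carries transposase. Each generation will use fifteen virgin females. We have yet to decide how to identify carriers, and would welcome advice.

Review: A visible marker can be an unreliable guide through a backcross, because it announces every copy of an element wherever that copy lies. If two copies recombine apart, the breeder may follow the wrong one. That is the trouble with jeb[k05644], where a red-eyed second insertion can displace the orange-eyed allele while preserving the expected lethality.

Such a substitution needs a second marked insertion to begin with. Your mapping and copy-number data exclude one, including any too closely linked or too similar in shade to notice by eye. Pigment therefore identifies your allele.

I recommend ordinary visual selection. Pool pigmented, non-balancer virgins, cross them to w1118 males each generation, and compare the final carriers with their white-eyed siblings. There is no need to split lines by shade.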